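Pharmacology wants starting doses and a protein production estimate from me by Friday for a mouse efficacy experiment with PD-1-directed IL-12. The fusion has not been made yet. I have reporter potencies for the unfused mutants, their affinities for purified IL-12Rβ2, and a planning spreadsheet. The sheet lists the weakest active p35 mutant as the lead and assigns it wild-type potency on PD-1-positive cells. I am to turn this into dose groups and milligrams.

Every dose depends on that assigned potency, and nothing I have supports it. Targeting seems to work by replacing lost attachment to the cell. This lead could bind IL-12Rβ2 badly while p40 keeps it attached through IL-12Rβ1. In that case it would stay about as weak after fusion, and I would overstate its potency by the entire attenuation factor. Off-target cells might consume drug too.

My first request is therefore a flow titration of the tagged, unfused mutants against wild type on cells with both chains, corrected for receptor-negative background. If the lead binds normally, I will pencil in a rescue of one and propose a replacement with little cell binding but surviving high-dose signaling, probably a p40 mutant.

Next I need small batches of targeted and irrelevant-antibody fusions. Their measured ratio, EC50(control) / EC50(targeted), belongs in the sheet, since the evidence behind my expectation is slim. I also want bead-calibrated PD-1 and receptor counts to see whether our reporters resemble tumor T cells. Friday's estimate will be provisional, and scale-up should wait.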